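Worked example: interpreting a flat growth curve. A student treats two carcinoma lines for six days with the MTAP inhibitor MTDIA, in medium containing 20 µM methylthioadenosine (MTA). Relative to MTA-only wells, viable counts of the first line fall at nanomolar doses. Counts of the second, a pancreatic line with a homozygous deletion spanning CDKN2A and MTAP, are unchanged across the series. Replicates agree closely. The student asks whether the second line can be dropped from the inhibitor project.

The line can be dropped. A flat six-day curve is inconclusive in cells that express MTAP, because they may compensate at first and still reach a nanomolar IC50 later. Such cells need about 12 days of treatment with added MTA before exclusion. This pancreatic line, however, has lost both copies of the gene. It has no enzyme to inhibit and cannot make more, so longer exposure has no delayed on-target response to reveal. Record that it lacks the target and showed no response at six days with 20 µM MTA.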